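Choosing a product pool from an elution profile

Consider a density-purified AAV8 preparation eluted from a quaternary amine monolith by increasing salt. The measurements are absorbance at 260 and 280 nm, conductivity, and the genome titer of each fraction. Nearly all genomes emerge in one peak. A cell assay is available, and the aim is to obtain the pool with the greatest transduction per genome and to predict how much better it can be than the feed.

Begin with what each separation senses. Density banding distinguishes capsids by their DNA content. Moving the VP1-unique region (VP1u) from inside a full capsid to outside leaves that content unchanged, so both forms band together.

Anion exchange senses the surface, where exposed VP1u adds negative charge and favors later elution. This exposure is the main distinction between the forms, which differ only slightly in deamidation.

The detector records the sum of their profiles. When the spacing is small relative to the peak widths, the sum looks like one peak, and no cut divides them cleanly. That is the position for AAV8 without magnesium. With 10 mM MgCl₂, the exposed form becomes a separate peak. This is an empirical effect, so it cannot be assumed at 2 mM.

Now let a fraction f of genomes belong to the late form, with potency r relative to the main form. If activities add, the mixture has potency (1 − f) + fr. Removing the late form therefore multiplies potency by 1/[1 − f(1 − r)]. For an illustrative f of 0.15, even complete inactivity allows a gain of just under 1.2-fold.

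The procedure follows from this reasoning.

1. Equilibrate in 20 mM Tris-HCl at pH 9.0 with 10 mM MgCl₂, 1% sucrose, and 0.001% poloxamer 188.
2. Omit magnesium from the feed diluent to favor binding, then wash with equilibration buffer.
3. Raise NaCl linearly to about 250 mM at constant magnesium, then strip. If overlap persists, scout 2, 5, and 10 mM MgCl₂.
4. Pool the main peak by position, since absorbance ratios do not report conformation, and neutralize without delay.
5. Verify retention by reinjection and exposure by VP1u antibody binding to intact capsids. Heating at 60°C for 15 minutes supplies a positive control.
6. Obtain f from genome titers and r from matched dose-response curves. Measure r yourself, because support for a value below one is limited.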